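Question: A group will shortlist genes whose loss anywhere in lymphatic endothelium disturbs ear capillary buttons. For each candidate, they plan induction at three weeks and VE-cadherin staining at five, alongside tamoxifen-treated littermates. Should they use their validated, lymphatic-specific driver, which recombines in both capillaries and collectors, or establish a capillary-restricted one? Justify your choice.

Model answer: The broad driver alters both the vessels being scored and those that receive their lymph, so a defect could originate in either. Collector damage alone can disorder the buttons of untargeted capillaries within a fortnight, probably by impairing flow. A broad deletion thus cannot prove that capillary cells themselves need a gene.

The shortlist makes no such claim, however. A gene qualifies if its loss anywhere in lymphatic endothelium disturbs buttons, so one acting through collectors is a true hit, which the restricted driver would miss. The group should use its existing driver and compare button length, spacing and orientation with littermate capillaries, mouse by mouse.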